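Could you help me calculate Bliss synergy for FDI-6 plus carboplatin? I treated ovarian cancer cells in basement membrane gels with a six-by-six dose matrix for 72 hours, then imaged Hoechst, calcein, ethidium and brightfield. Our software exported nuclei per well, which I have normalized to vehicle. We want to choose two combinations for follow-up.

Rebuild the counts before scoring synergy. High-dose FDI-6 can leave roughly half of cells without a Hoechst-visible nucleus, often with no ethidium signal. Your export would treat them as lost and may count fragments as extra cells, either creating or hiding synergy. That magnitude is not established for your combination.

1. Segment calcein bodies without nuclear seeds or shape filters. Add dead cells, flag brightfield-only bodies, and report inseparable colonies by number and size.
2. Detect DNA separately and classify each body's nucleus as intact, fragmented or undetectable.
3. Verify body counts by blinded manual scoring across the matrix. Almost every vehicle cell should have a visible nucleus.
4. Calculate S as ethidium-negative cells divided by the vehicle mean. Bliss excess is S(A) × S(B) − S(AB), with positive values suggesting synergy. If colonies are common, these counts alone cannot support the score.
5. Map the fragmented and undetectable fractions beside the synergy map.

Test your chosen pairs for regrowth after washout, because calcein staining does not show that cells can divide.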